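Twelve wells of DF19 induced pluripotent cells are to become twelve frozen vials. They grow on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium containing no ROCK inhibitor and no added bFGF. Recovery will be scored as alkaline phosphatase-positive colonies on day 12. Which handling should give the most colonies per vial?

These cells already grow on mesenchymal feeders without supplemental bFGF, which changes the usual choice. Write the yield as:

Colonies per vial = units frozen × fraction founding a colony.

A unit is one cell or one clump. The survival argument for clumps considers only the fraction, but a bank depends on the product. Here that product is larger for Accutase single cells than for scraped collagenase clumps, for reasons still unidentified. Adding bFGF at thawing leaves the number frozen unchanged and reduces the single cells' colony yield. Therefore, dissociate with Accutase, freeze one well per vial, and recover on mesenchymal feeders for 12 days without adding bFGF.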